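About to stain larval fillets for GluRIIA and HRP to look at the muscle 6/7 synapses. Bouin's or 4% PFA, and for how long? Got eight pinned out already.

Use Bouin's for 5 minutes at room temperature. The usual GluRIIA monoclonal, 8B4D2, works poorly after PFA, and HRP is fine with either.

1. Rinse the fillets in calcium-free saline and fix them still pinned, in the hood. Collect the waste separately, as it contains picric acid.
2. Wash in PBS with 0.1% Triton, at least three times for 10 minutes, until the yellow clears.
3. Unpin and block in 5% normal goat serum for 30 minutes.
4. Incubate overnight at 4°C with anti-GluRIIA, starting around 1:50 for supernatant.
5. Wash, add anti-mouse secondary at 1:500 and conjugated anti-HRP at 1:200 for two hours, then wash and mount.

If you're out of Bouin's, ice-cold methanol for 5 minutes also works.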